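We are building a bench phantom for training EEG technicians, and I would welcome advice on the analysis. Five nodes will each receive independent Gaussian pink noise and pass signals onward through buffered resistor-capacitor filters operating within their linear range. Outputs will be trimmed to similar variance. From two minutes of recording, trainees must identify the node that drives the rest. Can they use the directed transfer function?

They can. The directed transfer function (DTF) produces many spurious links in a simulated network with quadratic coupling, although labs' results vary and a nonlinear circuit would need its own simulation check. Your filters are linear, with Gaussian outputs of similar variance, so that concern does not apply.

Fit a multivariate autoregressive model, compute DTF, and test against 100 phase-shuffled surrogates at p < 0.05. Indirect links along real pathways appear by design. Have trainees name as the driver the node whose significant outflow reaches all the others.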